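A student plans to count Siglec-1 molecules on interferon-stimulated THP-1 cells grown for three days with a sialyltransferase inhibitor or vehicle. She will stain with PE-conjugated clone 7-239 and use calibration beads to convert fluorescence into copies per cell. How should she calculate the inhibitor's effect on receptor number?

A direct bead conversion could credit the inhibitor with receptors that were there all along. Beads count bound antibodies, and the following steps show how that count can mislead.

First, write the background-subtracted signal as F = k × N × a. Here k is fluorescence per antibody, N is surface receptor number, and a is the average number of antibodies bound per receptor. Calibration supplies only k.

Second, divide the treated signal by the vehicle signal:

R = (N treated / N vehicle) × (a treated / a vehicle).

R measures receptor change only when a stays constant. That assumption fails for 7-239 on a mouse lymphoid line overexpressing human Siglec-1, where surface sialic acids impede the antibody despite its nanomolar binding. The leading explanation is that they sit in the receptor's ligand site and obscure the epitope, with altered charge, clustering or the receptor's own glycans as less likely candidates. Neuraminidase lifts 7-239 staining on that line, but lifts clone 7D2 only a little. An inhibitor that depletes sialic acid may do likewise in THP-1 cells.

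Third, stain separate aliquots with each clone and calculate Q = R(7-239) / R(7D2). Both aliquots have the same N, so receptor number cancels. A Q well above 1 cannot come from extra receptor alone, provided neither antibody is limiting.

Fourth, take R(7D2) as a rough estimate of the change. It retains its own binding term, so a small increase fits either better access or added protein.

Finally, before paying to rebuild the calibrated assay, titrate both clones on stimulated THP-1 cells treated with neuraminidase or buffer, verifying that MAL-II lectin binding drops. A far larger rise with 7-239 supports switching. If both climb substantially, measure the receptor by surface biotinylation and immunoblotting.

She should label the bead values as antibodies bound per cell and base the treatment comparison on 7D2.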